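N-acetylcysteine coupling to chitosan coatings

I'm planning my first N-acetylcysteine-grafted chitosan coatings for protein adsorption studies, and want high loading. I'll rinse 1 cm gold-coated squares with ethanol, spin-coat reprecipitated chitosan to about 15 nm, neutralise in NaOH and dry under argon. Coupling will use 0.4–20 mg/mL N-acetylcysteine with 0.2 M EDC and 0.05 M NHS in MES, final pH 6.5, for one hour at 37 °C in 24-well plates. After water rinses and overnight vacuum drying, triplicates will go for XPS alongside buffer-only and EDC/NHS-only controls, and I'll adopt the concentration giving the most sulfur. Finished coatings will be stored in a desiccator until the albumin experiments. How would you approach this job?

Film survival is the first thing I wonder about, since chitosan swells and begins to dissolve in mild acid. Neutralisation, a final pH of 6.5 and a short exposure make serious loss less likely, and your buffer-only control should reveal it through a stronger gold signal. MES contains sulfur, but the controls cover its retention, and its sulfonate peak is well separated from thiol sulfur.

Neither control contains N-acetylcysteine, though, so could the reagent itself remove the film? Your chitosan is only adsorbed, and thiols bind gold strongly. A small thiol should readily cross a swollen 15 nm layer, and at up to roughly 120 mM it could compete with the polymer for the metal and loosen the coating. XPS samples roughly the top 10 nm, so an intact film largely hides the interface, whereas a thinned one exposes gold and any sulfur bound to it. The most sulfur could therefore mark the most damaged coating. Subtracting gold-bound sulfur would not help, because albumin would still meet a damaged surface, and thinning could begin before that sulfur becomes visible.

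I cannot predict where damage would start, so I would run your series with two changes. First, screen for integrity using ellipsometry and the Au 4f signal, rejecting any concentration that leaves a thinner film or more gold than the buffer-only control. Second, among intact films with no thiolate near 162 eV, adopt the lowest concentration at which sulfur near 164 eV levels off.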